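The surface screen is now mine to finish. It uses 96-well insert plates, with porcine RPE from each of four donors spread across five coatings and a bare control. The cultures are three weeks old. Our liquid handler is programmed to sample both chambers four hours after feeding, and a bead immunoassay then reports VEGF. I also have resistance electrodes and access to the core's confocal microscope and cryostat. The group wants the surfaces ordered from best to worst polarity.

I should rank these surfaces by the basolateral:apical distribution of BEST1 and keep the bead readings as supporting evidence. Four-hour VEGF ratios can be level or inverted on coatings even when the cells are polarized, so the bare control could top the list undeservedly. Beads sample the same medium an ELISA would, and they inherit the same problem. Trapping by the coating and slow apical clearance are possible causes, though neither is established.

1. I will keep serum matched and wait until about day 28, because morphology continues to change after resistance levels off.
2. I will log resistance without a pass mark. A cutoff of 200 Ω·cm² would discard many ordinary porcine cultures.
3. I will fix the membranes for 30 minutes in 4% paraformaldehyde, stain BEST1 and nuclei, and reserve material for ZO-1 and actin.
4. I will take confocal stacks at about 63× and verify that the side views resolve both surfaces through the pigment. If they do not, I will use 10% and 20% sucrose for 30 minutes each and 30% overnight at 4 °C, then embed and cut 10 µm frozen cross-sections.
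5. I will outline the two domains and compute (summed basolateral fluorescence ÷ basolateral signal area) ÷ (summed apical fluorescence ÷ apical signal area). Anything above one is correctly oriented.
6. I will average wells within each donor, then order the surfaces by their means across donors. Surfaces separated by less than donor variation share a rank, and I will choose among them by resistance, epithelial appearance and how often cultures succeed.
7. I will confirm that the leader has unbroken junctions, circumferential actin and few mesenchymal cells.

Before fixation, the robot can collect at about 24 hours, and I will multiply concentrations by chamber volumes. Longer collection is not proven to remove coating effects, so those numbers alone will not change my order.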